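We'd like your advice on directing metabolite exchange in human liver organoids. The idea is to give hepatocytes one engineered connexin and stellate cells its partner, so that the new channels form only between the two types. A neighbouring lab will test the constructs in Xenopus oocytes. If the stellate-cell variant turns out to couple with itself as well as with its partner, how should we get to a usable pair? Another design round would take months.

Find out whether it self-couples in mammalian cells at the expression your organoids need before spending those months. An oocyte positive can go with a mammalian negative, though only one variant's behaviour in one batch of oocytes shows this so far.

First, make separate green- and far-red-tagged HEK293FT populations across a dose series that spans and exceeds your target. Mix them after 16–18 hours, grow them overconfluent on fibronectin for another 20–24 hours, and check that the protein reaches the membrane.

Next, count dual-labelled cells as a percentage of all labelled cells by flow cytometry, gating out doublets. Compare self-pairs with wild-type, partner and known incompatible pairs, expecting a background near 1–3%. If the positives fail, fix trafficking or the assay. Also test against Cx36, Cx43 and your organoids' other connexins, including Cx32 and Cx26.

Then confirm by dual patch clamp in Cx43/Cx45 double knockouts, with Cx36 and untransfected controls, picking transfected pairs by one rule.

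If self-coupling appears, try less expression, and redesign if it persists at the level you need. If only the partners couple, move into organoids within the tested range, including untreated ones and ones with each variant in both cell types.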